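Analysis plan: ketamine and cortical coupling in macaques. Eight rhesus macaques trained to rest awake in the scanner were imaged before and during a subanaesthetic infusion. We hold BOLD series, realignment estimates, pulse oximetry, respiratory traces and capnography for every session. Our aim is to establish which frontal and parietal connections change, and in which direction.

Denoising will be treated as a factor, because it can determine the sign of the answer. Drug-related artefacts can outlast physiological or tissue regression and inflate correlations. In humans, ketamine's apparent increases can give way to mostly decreases after independent component analysis (ICA) denoising. Whether macaques behave likewise is uncertain, so we will check directly.

1. We will decompose each run by spatial ICA, labelling noise by hand from maps, time courses and spectra in both conditions.
2. Four models, each with 24 motion terms, will remove ICA noise plus physiology (primary), ICA noise only, physiology only, or white matter and ventricular signals only.
3. A fifth will add phase-randomised copies of all ICA and physiological regressors to the tissue model, each with |r| < 0.1 against its source. If it mimics ICA, we will suspect nonspecific signal loss.
4. We will test Fisher-transformed correlation differences across animals, control the false discovery rate, and tabulate increases, decreases and overlap.

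Only changes shared across pipelines will be called robust, since ICA may overclean.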